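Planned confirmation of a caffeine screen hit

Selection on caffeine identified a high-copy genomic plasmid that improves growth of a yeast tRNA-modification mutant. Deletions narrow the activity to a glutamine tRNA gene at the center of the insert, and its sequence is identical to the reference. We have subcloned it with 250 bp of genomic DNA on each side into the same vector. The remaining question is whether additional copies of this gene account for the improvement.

We will use the standard subclone comparison. It can mislead when a vector junction or epitope tag changes a protein's end, but this candidate is an intact, internal tRNA gene whose product is never translated.

Independent transformants carrying the subclone, library plasmid, or empty vector will be matched for density and spotted in tenfold dilutions on shared selective plates, with and without caffeine. If the subclone rescues about as well as the library plasmid, we will report the wild-type tRNA gene as a dosage suppressor. Otherwise, we will reexamine the deletion mapping.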